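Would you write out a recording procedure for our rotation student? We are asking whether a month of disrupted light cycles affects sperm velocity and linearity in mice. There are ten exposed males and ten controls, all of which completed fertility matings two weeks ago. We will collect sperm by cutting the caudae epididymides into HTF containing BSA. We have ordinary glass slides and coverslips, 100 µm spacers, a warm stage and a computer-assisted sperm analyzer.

Your ordinary glassware is suitable. It becomes a problem when mouse sperm have been ejaculated, as in a uterine flush, because most then fasten to it by their heads despite BSA and drag down the measured velocity and linearity. That work needs a nonadhesive surface verified with fresh ejaculate. You are collecting from the epididymis, and those sperm seldom stick in albumin-containing medium. The earlier matings do not change this, so the student can follow the standard routine.

1. Equilibrate the medium at 37°C under 5% carbon dioxide, and warm the stage, slides and tips. Cooling changes swimming speed.
2. Code the animals and alternate the groups, so that neither expectation nor time of day favors one.
3. Trim fat from the caudae, cut them in a fixed volume of medium and allow ten minutes for the sperm to emerge. Remove the tissue.
4. Dilute gently in the same BSA medium, using wide-bore tips, until paths rarely cross. Crowding makes the analyzer confuse neighboring cells.
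5. Assemble an uncoated chamber with the spacers, load it and let any drift stop.
6. Record at the same time after dissection for every animal, since movement changes during incubation. Keep frame rate and clip length constant, and cover enough fields for about 200 motile tracks.
7. Replay the clips with the tracks overlaid. Remove debris, tracking errors and the few attached cells by the same rules in both groups, and note how many you remove.
8. Export straight-line velocity and curvilinear velocity. Divide the first by the second to obtain each track's linearity.
9. Average within each mouse, then compare the ten exposed values with the ten control values and report the differences with confidence intervals.

You can interpret the outcome in the normal way, as an estimate of how the light schedule affects the swimming of epididymal sperm.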